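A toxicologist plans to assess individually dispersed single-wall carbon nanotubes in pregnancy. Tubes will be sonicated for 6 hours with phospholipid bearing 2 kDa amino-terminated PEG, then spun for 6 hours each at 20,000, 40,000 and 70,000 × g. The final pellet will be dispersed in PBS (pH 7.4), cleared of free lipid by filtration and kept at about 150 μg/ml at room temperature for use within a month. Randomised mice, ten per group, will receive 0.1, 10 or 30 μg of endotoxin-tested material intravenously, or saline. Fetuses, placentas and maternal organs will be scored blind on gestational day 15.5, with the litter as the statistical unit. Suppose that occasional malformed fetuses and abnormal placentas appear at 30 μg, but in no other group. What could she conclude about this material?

My first question is whether the pellet contains what she means to test. The familiar sonicate-and-spin method was developed for raw nanotube mixtures, in which dense bundles and catalyst sediment while individual tubes stay up, so keeping a pellet looks suspicious. But her two earlier long spins should already have removed most heavy material. Taking a rough sedimentation coefficient of 10 S for a short coated tube, six hours at 70,000 × g moves it about 1.5 cm, enough to collect a useful fraction. The PEG layer should let those tubes redisperse, so I expect mostly individual tubes.

Next I consider whether something else in the preparation could do the damage. Developmental toxicity testing grew up around soluble compounds and assumes a stable, defined dose. Long sonication can fragment PEG, and free amino-lipid could have effects of its own, but pelleting and filtration remove most small products. Steric stabilisation works in PBS, and lipid ester hydrolysis is slow at neutral pH, so substantial deterioration within a month seems unlikely. Endotoxin, the obvious alternative cause of placental injury, has been tested.

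Finally, I weigh the word occasional. Mice have spontaneous malformations, and one or two affected litters out of ten could be chance. Five against none in controls would give a two-sided Fisher P of about 0.03. Placental lesions accompanying the malformations would add biological coherence.

I would read this as a credible signal that this amino-PEG-coated nanotube formulation can harm development at 30 μg per mouse, roughly 1 mg/kg, with confidence depending on the number of affected litters. She could report 10 μg as the highest dose without an observed effect under this schedule, though not as proven safe. The conclusion applies to the coated material as a whole, and does not establish whether the fetus is harmed directly or through the placenta or mother.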